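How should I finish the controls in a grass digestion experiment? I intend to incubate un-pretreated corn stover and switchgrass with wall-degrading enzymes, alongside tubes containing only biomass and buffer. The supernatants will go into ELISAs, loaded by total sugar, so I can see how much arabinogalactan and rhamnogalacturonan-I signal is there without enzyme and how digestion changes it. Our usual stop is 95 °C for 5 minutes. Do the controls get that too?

The natural move is to heat everything so that the tubes match. Unfortunately, that changes the baseline you want to measure. Heating enzyme-free slurries of these raw grasses substantially reduces the soluble signal for both glycans, and with no unheated tube you would never notice. Whether the glycans drop out with attached proteins or get diluted by other carbohydrate released on heating, you need unheated liquid to learn what buffer alone extracts. Spin those samples cold and freeze the supernatant.

Don't simply heat the digests and compare them with cold controls, though. It is possible that the digests lose signal as well, and you would be mixing up the effects of enzyme and temperature. Work out their handling first.

1. Run duplicate digests of each grass in your own buffer, and divide each while it is well suspended.
2. Give one portion 5 minutes at 95 °C and chill the other.
3. Clarify both, assay their sugar, and coat equal amounts per well.
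4. Compare them using an antibody to arabinogalactan and another to rhamnogalacturonan-I.

Should the heated portions read lower, a candidate substitute is 5 minutes on ice, then a cold spin and freezing. Cold does not destroy the enzymes, so they could conceivably resume digestion in the drying wells. Take a clarified no-enzyme control, add your working dose of enzyme to part of it just before coating, and see whether either signal moves. If one does, that procedure is unsuitable for your digests.

If heating lowers the digest signals and the added enzyme changes nothing, process digests and controls alike in the cold. If heated and chilled digests agree, keep your usual stop for the digests and their matched controls, and take the true buffer-only baseline from an extra set of unheated tubes.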